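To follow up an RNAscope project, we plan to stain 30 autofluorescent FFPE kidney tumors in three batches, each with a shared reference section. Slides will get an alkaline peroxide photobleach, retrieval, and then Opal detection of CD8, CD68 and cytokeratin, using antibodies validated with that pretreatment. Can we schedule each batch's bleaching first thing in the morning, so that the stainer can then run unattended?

Most people would worry about drift between batches, but your reference section will let you track that. The other question is whether a harsh step ahead of labeling removes what you hope to label. If it does, every batch will undercount, however well they agree.

That happens in RNAscope, where bleaching before hybridization impairs staining, probably because alkali degrades RNA. There you would interrupt the run after AMP3 and bleach the assembled amplification trees before adding any HRP reagent or fluorophore.

But that loss requires an RNA target, and this panel has none. You are detecting three proteins, with antibodies already known to work after this treatment, and the dyes arrive after the bleach is gone. Bleach each batch in the morning, rinse as usual, and let the stainer run through.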